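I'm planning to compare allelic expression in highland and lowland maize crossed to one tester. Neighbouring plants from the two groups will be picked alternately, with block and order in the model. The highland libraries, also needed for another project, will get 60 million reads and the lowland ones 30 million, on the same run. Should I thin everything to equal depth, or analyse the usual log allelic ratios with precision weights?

You're asking a ratio to remove something that differs systematically between groups, so consider whether it acts equally on both terms. When it doesn't, the remainder looks like biology. Field collection is like that: a hybrid's alleles probably respond differently as the day advances, and populations picked in succession can appear to have diverged.

Your groups share the same collection period, though, and what separates them is depth. Sequencing a library twice as deeply doubles the expected count of both alleles, which is just the kind of effect that a ratio cancels. For adequately covered genes it changes only precision, and the weights allow for that. Thinning would discard useful information. Take your second option, keeping all the reads and your normal coverage filters.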